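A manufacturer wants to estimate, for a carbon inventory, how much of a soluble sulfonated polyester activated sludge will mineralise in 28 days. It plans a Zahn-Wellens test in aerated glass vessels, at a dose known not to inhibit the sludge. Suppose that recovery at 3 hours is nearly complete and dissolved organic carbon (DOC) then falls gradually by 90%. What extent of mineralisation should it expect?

Model answer. Toxicity might seem the main threat, but the dose is known to be harmless to the sludge.

The weakness is that one particular fate is being inferred from an overall loss. Whenever a measurement responds to several things, assigning it all to one gives too high a value, especially if that one is minor. Thus ordinary antibody tests for the blood protein ANGPTL3 detect apparently inactive single chains along with active three-chain assemblies, and exaggerate the active amount.

Here the missing carbon includes CO₂, new cells and, probably, fragments bound to sludge or glass. The manufacturer should expect less than 90% mineralisation, and possibly less than half that. The evidence is too narrow to predict a figure, but entering 90% would record carbon still in the solids as released.

Neither the early recovery nor the gradual curve is reassuring, because the 3-hour check tests only the starting polymer, and fragments may sorb as slowly as they form. Oxygen uptake and DOC should be measured in the same sealed bottles, fitted with CO₂ traps. Use 100–500 mg/L solids, at 2.5–4 mg per mg test carbon, and incubate in darkness at 22–25 °C for 28 days. Subtract blank uptake, divide by the dose's theoretical oxygen demand, and base the mineralisation estimate on that fraction.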